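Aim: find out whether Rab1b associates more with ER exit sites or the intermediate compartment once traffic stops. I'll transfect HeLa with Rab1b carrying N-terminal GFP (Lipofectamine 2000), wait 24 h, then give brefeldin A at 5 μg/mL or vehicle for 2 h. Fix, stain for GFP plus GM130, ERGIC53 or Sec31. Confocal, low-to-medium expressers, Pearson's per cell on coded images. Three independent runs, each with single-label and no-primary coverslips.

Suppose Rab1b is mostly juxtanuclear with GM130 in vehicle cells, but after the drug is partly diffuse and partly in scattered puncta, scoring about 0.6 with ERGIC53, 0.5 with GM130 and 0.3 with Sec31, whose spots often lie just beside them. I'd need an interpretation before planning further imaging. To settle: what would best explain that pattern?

Pearson's coefficient responds to two intensities rising and falling together, so I first ask what could produce that without a shared membrane. Exit sites and intermediate compartment elements lie within a few hundred nanometres of each other, so confocal blur will give neighbours some correlation, as will dark background if I don't mask the cytoplasm. That could explain much of the 0.3 with Sec31. But if Rab1b had simply become cytosolic, I would see no puncta and little marker preference, and if it sat on exit sites, its spots would be centred on Sec31. The control coverslips cover bleed-through and nonspecific secondary binding.

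Could GFP be misplacing the protein? Rab1b attaches to membranes through prenylated C-terminal cysteines, which an N-terminal tag leaves available. Overexpression could enlarge the diffuse pool, but these are modest expressers with the expected Golgi pattern in vehicle. To reverse the ranking, the tag would have to preserve normal targeting yet redirect Rab1b after treatment, which seems unlikely.

I also wonder whether 0.5 with GM130 means that the Golgi survived. Two hours at this dose should be ample to dismantle it in HeLa. Golgi enzymes return to the ER, whereas GM130 persists in scattered remnants that overlap with ERGIC53 near exit sites. Correlation with both markers is therefore expected, and I wouldn't make much of 0.6 versus 0.5.

My reading is that the punctate Rab1b associates mainly with intermediate compartment membranes and GM130-positive remnants lying beside ER exit sites, and less with the exit sites themselves. The diffuse portion is probably cytosolic or ER-associated protein. I would plan further imaging on that basis, using Rab1b, ERGIC53 and Sec31 in the same cells with line profiles or super-resolution, and expecting the first two to coincide while Sec31 sits slightly offset.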